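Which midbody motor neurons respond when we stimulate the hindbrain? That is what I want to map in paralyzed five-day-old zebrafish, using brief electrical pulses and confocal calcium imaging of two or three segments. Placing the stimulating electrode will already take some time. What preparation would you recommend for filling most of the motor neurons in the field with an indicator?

Anesthetize the larva, peel its midbody skin on either side, and cover the muscle with 50 µg/mL Calcium Green-1 AM for an hour. Rinse well in Ringer's and clear the anesthetic before stimulating. Such a bath labels most motor neurons in the area. The estimates, which come from Rhod-2 AM in place of your dye, are about 85% coverage and 5% off-target cells. Cutting through muscle to bare the nerves would give you a second painstaking procedure without being required for loading. Leave the muscle in place and save your fine handwork for the electrode.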